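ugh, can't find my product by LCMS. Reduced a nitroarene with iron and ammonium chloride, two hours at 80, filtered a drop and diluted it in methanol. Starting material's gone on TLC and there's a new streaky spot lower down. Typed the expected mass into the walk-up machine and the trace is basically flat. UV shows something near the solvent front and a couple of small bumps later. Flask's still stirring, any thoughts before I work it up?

Your aniline is probably that solvent-front peak, where salts suppress its signal. The lower, streaky spot fits too.

Shake a few drops with ethyl acetate and bicarbonate, evaporate the organic layer and rerun in mostly water, starting at low organic or using the high-pH method. Check the full positive spectrum for M+H, 29 below the neutral nitro mass, and its acetonitrile adduct, 41 higher. Electron-rich anilines can also oxidise in the source and appear one or two units low.

The later bumps could be azo or azoxy dimers. If those or hydroxylamine are substantial, add more iron and heat another hour.

Otherwise, filter warm through Celite, wash well, extract from bicarbonate and take a crude NMR. Keep the aqueous layer, and keep the iron cake wet because it can self-heat.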